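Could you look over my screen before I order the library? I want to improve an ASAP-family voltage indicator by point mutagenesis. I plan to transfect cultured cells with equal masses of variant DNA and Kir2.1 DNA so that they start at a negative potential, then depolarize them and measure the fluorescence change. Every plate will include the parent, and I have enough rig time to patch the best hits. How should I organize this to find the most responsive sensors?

Change the channel before you screen. Kir2.1 reduces the response of these indicators, by up to about half at your DNA ratio, and pushes their midpoints positive. A single mutation can make that loss much milder or worse, so you could end up selecting for tolerance of Kir2.1. Your parent wells cannot correct a loss that differs between variants, and patching the winners will not bring back good sensors you have discarded.

Start with Kir2.2. Kir1.1 and TASK3 also interfere little, while Kv10, KCa1.1 and KCa3.1 leave the sensor alone but need depolarization or calcium to open. Low interference does not guarantee enough hyperpolarization, so measure resting potential at several DNA doses.

Next, spend some rig time on the parent and a handful of variants, each with and without your chosen channel. Step from −120 to +80 mV and divide fluorescence by its value at −120 mV. Fit individual cells to F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)) to obtain amplitude A, midpoint Vh and slope factor k. Be wary of fits to almost flat responses.

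Then work out ΔF = F(−120) − F(+80) and loss = 1 − ΔF(with channel)/ΔF(alone). Go ahead if losses and midpoint shifts are minor and the variants stay in the same order.

Also graph ΔF against current density at −120 mV, cell by cell. Extra spread and weaker signals at high current are warning signs, even when membrane targeting looks perfect. A nonconducting channel, such as Kir2.1-V302M, separates interference from poor clamping, because interference survives without current.

If you must keep Kir2.1, try the S1 substitution A79W in your parent. It gives substantial protection in rEstus-NI and rEstus2s, but check the voltage curve and speed in your own backbone. Finally, calibrate at the channel expression you will actually use, even for excitation ratios.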